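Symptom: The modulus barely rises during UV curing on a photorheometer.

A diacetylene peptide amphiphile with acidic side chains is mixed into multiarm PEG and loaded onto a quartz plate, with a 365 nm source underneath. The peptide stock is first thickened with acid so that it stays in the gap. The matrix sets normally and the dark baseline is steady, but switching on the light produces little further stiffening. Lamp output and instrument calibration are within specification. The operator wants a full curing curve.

Remake the stock at pH 7, leave it liquid, and select the final pH from polymer absorbance before returning to the rheometer. Acid makes loading easier by neutralizing carboxylates, but it can also leave the diacetylenes less reactive. The likely cause is a change in their packing geometry. A high dark modulus cannot tell you whether that geometry is right, and a thin stock may already be full of reactive fibers.

1. Make roughly 5 mM peptide solutions in water at pH 5, 7 and 9, adding no extra salt.
2. Expose them with the rheometer's own source, keeping sample depth and distance constant. Read spectra at several times between 30 seconds and an hour.
3. Compare the areas under the curves from 400 to 700 nm, then test closer pH values around the largest. A high 640 nm to 530 nm absorbance ratio additionally signals ordered blue polymer. Both readings are relative and do not give conversion.
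4. Bring the peptide, PEG and cross-linker separately to the selected pH, so that mixing does not shift it. Begin with 50 mM amphiphile in 10% multiarm PEG, and try a positively charged linker for these negative fibers.
5. Add the linker last, load the plate, and let the PEG network set. Cover the exposed edge with mineral oil to prevent drying.
6. Follow the storage modulus at 0.1% strain and 1 Hz before and during illumination. Fix the exposure at the time your slowest sample levels off, which may be around 45 minutes with an intense source.
7. Run a nonpolymerizing control, which should hardly stiffen. Remeasure cured gels in their working medium, since saline can soften them severalfold.

The neutral optimum is known for only one amphiphile, and the packing explanation is an inference. Redo steps 1 to 3 whenever the peptide, salts or light source change.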